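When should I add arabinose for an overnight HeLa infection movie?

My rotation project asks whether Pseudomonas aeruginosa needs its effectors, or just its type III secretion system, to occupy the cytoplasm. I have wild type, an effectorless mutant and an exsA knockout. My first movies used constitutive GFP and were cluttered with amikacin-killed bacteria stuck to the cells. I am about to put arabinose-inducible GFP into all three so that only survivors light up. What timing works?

Add it 3.5 to 3.75 hours after infection, at 1%, but only to the exsA knockout. Your other two strains need a different plasmid.

Both can secrete, and inducing that GFP construct can weaken secretion, leaving fewer bacteria spreading through the cytoplasm. Your knockout is already confined to vacuoles, so you would be pushing the others toward your negative control.

Give wild type and the effectorless mutant GFP under a type III secretion promoter. It needs no inducer, and cytoplasmic bacteria reliably express it. It won't work without ExsA, hence the exception. Bacteria that leave the system off stay dark, so limit your claims to expressing bacteria, or add inside/outside antibody staining of parallel fixed wells.

This effect is known from just one strain background and construct. To test yours, compare wild-type spread under both labels. Also grow wild type with and without the inducible plasmid, each with and without arabinose, trigger secretion with 2 mM EGTA, and run precipitated supernatants on a gel, normalized to culture density. Share the inducible label only if secretion and spread both hold up.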